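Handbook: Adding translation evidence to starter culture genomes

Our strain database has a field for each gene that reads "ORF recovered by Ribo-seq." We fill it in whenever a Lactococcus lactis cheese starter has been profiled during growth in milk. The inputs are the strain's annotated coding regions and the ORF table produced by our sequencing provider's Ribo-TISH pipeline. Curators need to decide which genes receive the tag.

1. Do not assign the tag from a matching stop alone. In bacteria, Ribo-TISH frequently reports just a short tail of a gene, which has the same stop as the complete ORF.

2. Select genes with 70% reciprocal overlap on the same strand:

   `bedtools intersect -u -s -f 0.7 -r -a strain_cds.bed -b provider.bed > candidates.bed`

   This working convention rejects fragments and overlong calls while allowing somewhat different starts.

3. Tag a candidate only if the qualifying call also shares its stop, since overlap cannot establish frame.

4. Repeat the selection at `-f 0.01` and `-f 0.9`, and record all three counts. A much larger count at 1% warns that many calls may be truncated. View those genes in a browser, because overlapping neighbors can also pass.

5. Leave the remaining genes as unconfirmed, since a translated gene can receive only a fragmentary call. Do not move a start or add an internal ORF on this basis, as those edits need evidence such as initiation-site profiling.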